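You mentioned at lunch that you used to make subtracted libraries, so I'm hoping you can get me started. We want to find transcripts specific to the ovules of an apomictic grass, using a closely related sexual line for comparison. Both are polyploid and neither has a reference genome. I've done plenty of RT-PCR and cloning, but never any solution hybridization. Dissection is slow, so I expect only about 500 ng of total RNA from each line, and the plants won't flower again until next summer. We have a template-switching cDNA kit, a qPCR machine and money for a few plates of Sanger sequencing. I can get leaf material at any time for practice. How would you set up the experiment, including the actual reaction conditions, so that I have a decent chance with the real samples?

I'd use suppression subtractive hybridization in both directions on amplified cDNA. Rehearse with 100 ng leaf RNA, spiking only the tester with a foreign polyadenylated transcript at 0.01% of the mRNA. Proceed when qPCR shows clear spike enrichment and at least 20-fold housekeeping depletion.

Amplify 100 ng from stage-matched ovules, stopping before plateau, and freeze the remaining RNA. Digest 3 µg cDNA with RsaI and purify. Ligate 100 ng tester to each standard SSH adapter (2 µM) separately, overnight at 16 °C.

Mix 15 ng of each tester separately with 450 ng driver in 4 µl of 50 mM HEPES pH 8.3, 0.5 M NaCl, 0.02 mM EDTA and 10% PEG 8000. Under oil, denature at 98 °C for 90 seconds and hold at 68 °C for 8 hours. Combine them without remelting, add 150 ng freshly denatured driver and continue overnight.

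On leaf, also try 45 hours in 5% PEG, then 24 hours at 15% after combining (add 2.5 µl of 55% PEG per 10 µl). The longer step can improve enrichment, but without extra PEG the remaining single strands may anneal too slowly to give a library. Use whichever version enriches the spike best and amplifies reliably.

Dilute to 200 µl and use 1 µl for PCR, first filling in at 75 °C for five minutes with an already active polymerase. Run 27 cycles annealing at 66 °C, dilute tenfold, then run 10 to 12 nested cycles at 68 °C.

Clone, screen with both subtracted probes, and sequence the differential clones. Check candidates against genomic DNA and reserved RNA, since divergent alleles can mimic expression differences. If funds stretch, low-input RNA-seq with de novo assembly would tell you more.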